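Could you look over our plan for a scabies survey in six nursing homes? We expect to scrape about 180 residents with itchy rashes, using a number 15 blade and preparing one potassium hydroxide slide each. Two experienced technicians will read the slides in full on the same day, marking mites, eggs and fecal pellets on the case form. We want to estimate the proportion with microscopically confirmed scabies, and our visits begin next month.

Revise the case form before the first visit. Some residents will yield only blade-cut mites or hatched shells, which your technicians could dismiss as debris. You might lose up to a third of confirmations, though that estimate is tentative and your survey should measure its own.

1. Add a box for mite fragments, covering pieces with mouthparts, isolated legs and body pieces, even those showing only a bristle or a few spines.
2. Add another for eggshell fragments, covering V-shaped split shells, boat-shaped halves, slivers and scraps.
3. Reserve "mite" for mouthparts plus most of the body in one field, and "egg" for an unbroken shell. Accept only piled pellets, with both technicians agreeing if these stand alone.
4. Practise with reference pictures, and read at 100×.
5. Have slivers and scraps photographed and checked by the other technician before disposal.
6. Divide positive slides by all slides read, first using all five categories, then your original three, and finally all five with slivers and scraps disregarded.

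Remind the homes that residents with negative slides may still have scabies.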